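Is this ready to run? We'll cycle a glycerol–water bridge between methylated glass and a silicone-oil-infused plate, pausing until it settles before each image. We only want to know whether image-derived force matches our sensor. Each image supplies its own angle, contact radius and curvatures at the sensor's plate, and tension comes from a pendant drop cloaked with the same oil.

Viscous force would be most people's concern, but your pauses remove it. The arrangement also lets lubricant travel to a surface that it only partly wets, where it can hold an edge still, probably by forming a ridge. On this glass, expect about double the dry angle range and no plateaus, with the infused end doing the sliding.

That spoils calculations that assume an angle for the glass. Yours measures the angle in every image, so any pinning is already in your inputs, and you have the appropriate tension.

Go ahead. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the contact radius R and signed curvature radii at that plate, and compare it with the sensor at each pause.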